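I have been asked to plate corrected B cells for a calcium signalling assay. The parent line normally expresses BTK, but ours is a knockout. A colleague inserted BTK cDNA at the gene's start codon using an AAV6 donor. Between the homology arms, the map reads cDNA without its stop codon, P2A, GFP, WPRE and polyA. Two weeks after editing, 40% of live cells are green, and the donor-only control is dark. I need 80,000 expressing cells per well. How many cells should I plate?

I first need to know what makes these cells green. GFP can mislead when it has its own promoter downstream of a promoterless cDNA. It then lights up whether or not the cDNA is expressed, and that promoter may even suppress the native one despite a polyA between them. With such a donor, I could not calculate anything until I had stained for the protein.

Our map has no internal promoter, though. GFP follows P2A in the same reading frame as BTK, so the native promoter drives one message and ribosomes translate BTK before reaching GFP. The dark donor-only control also shows that leftover vector is not supplying the signal. The gene is active in this line, so there is no problem of correctly edited cells staying silent.

I can therefore take the green fraction as the expressing fraction. Cells to plate equals expressing cells required divided by that fraction, so 80,000 divided by 0.40 gives 200,000 per well. I will plate that number and run the assay with the usual wild-type and unedited controls.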